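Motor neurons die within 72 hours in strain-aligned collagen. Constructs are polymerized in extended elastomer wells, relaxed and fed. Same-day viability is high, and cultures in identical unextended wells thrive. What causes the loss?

My best bet is that the wells are relaxed after the collagen has set. Recoil then probably compresses the cells, and even rounded neurons can suffer delayed death that a same-day viability stain misses. Release while the gel is partly liquid, as fibrils first appear (about five minutes at room temperature), then set for 30 minutes at 37°C. Short fibrils can still rotate into line, whereas a finished network buckles. Calibrate with labelled collagen, using the earliest release and smallest strain that align it (try 10, 20 and 30%).

Next is poor oxygen and trophic supply, since relaxation can leave a thicker, denser gel. Keep the final depth below about 0.5 mm and supply fresh BDNF, GDNF and CNTF at around 10 ng/ml each. Stretched wells also expose more surface to drying, so humidify them during gelation.

Motor neurons' tolerance is uncertain, so compare early release, release after setting, never released and unextended wells, matching final depth where possible. Stain for cleaved caspase-3 at 24 hours and take live/dead stacks at 24 and 72. Rescue by early release indicates mechanical injury, while death concentrated deep in the gel suggests transport. Death in never released wells points to drying or another effect of casting on the stretcher.

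If every useful strain still kills them, align cell-free collagen, coat it with laminin and seed on top. If they must be embedded, add a thin collagen overlay after attachment.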